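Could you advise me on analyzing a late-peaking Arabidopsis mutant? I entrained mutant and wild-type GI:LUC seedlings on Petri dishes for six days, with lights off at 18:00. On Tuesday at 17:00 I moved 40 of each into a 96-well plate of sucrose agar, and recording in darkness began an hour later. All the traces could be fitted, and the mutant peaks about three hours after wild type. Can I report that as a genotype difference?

Yes, subject to your usual statistics and replication. Seedlings left in wells through additional light/dark cycles can develop later, weaker rhythms, which matters particularly when one group waits longer. Yours all began recording at the dusk immediately after transfer, so that explanation does not apply. Go ahead with the standard comparison. Use the same fitting window for both genotypes, covering at least three cycles, take phase from the second circadian peak, and report the difference with a confidence interval. Compare periods too, since a slower clock also peaks later. No handling correction is needed.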